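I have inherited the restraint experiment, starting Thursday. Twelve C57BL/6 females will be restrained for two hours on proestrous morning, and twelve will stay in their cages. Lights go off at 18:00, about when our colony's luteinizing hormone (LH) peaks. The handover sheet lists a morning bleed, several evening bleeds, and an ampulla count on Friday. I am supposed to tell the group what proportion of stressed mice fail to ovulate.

What would a zero on Friday actually tell me? Oocytes stay in the ampulla only for a while. If a mouse ovulated early, they could be further down by morning, and her evening LH could be flat too. I would call her blocked with the oocytes still in my dish. I need to search the whole oviduct, and the sheet needs a column for position.

I will collect between 10:00 and 11:00, which is 16 to 17 hours after the expected peak. Both oviducts must come out intact, with the ovary and a stub of uterus attached. My controls should have swollen ampullae holding cumulus-enclosed oocytes, or I cannot trust the timing.

Working in buffered saline under the dissecting scope, I will puncture swollen ampullae and count. For every unswollen or empty one, I will needle open the tube all the way to the uterus, noting number, location and any damage.

That gives me three categories. Oocytes in the ampulla mean roughly on time, and oocytes beyond it suggest early. Two fully searched, empty tubes mean nothing detected by collection, with later ovulation still possible. A torn, empty tube cannot support that last call.

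I will score LH independently, using the proestrous morning mean plus three standard deviations as my surge threshold, then cross-tabulate it with those categories. They may disagree. Smears cannot break a tie, since estradiol produces an estrous smear without ovulation.

I expect displaced oocytes in only a minority of surge-negative mice, but the evidence is sparse and cohorts differ widely, so I need our own frequency. If I find them, I will collect earlier in another cohort to confirm timing. I cannot infer an early surge from position. Looking for one would take sampling from restraint onset, initially every 15 minutes, with equally bled controls.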